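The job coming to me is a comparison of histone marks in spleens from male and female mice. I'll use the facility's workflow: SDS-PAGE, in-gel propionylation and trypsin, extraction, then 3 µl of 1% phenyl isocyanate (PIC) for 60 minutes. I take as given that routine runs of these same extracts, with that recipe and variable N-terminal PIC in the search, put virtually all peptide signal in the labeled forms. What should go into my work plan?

Seeing a gel upstream of 1% PIC makes me pause. That dose comes from in-solution work, and on propionylated histone peptides taken from gels it ordinarily leaves enough unreacted to cut into the peaks being quantified. Starting from scratch, I'd choose newly prepared 5% PIC and an hour and a half at 37 °C to get more of them labeled.

I have more to go on here, however. Could the routine searches be blind to unreacted peptides? They would be with PIC fixed, but it is variable, so both versions are sought. Do those runs represent my material? Yes, they use the same gel extracts and the same chemistry that I'll be using.

That means the near absence of unlabeled signal answers my concern. There is practically nothing left for extra reagent or time to convert, and my spleen peaks stand to gain little from either.

I'll write the facility's recipe into the plan unchanged, handle the PIC in the hood, keep the search settings, and get on with comparing the sexes.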